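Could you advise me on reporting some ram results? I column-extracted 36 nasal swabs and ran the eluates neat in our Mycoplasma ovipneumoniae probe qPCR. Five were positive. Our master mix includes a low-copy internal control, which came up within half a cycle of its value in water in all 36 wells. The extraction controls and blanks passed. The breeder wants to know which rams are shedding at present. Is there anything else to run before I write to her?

Report the neat results as they stand. Sheep nasal extracts can stay so inhibitory after column purification that a 1:10 dilution uncovers several times more positives. That would show up as a delayed or missing internal control, however, and yours amplified on time in every well, including the negatives. Diluting would only cost you about 3.3 cycles and risk losing weak signals. Tell the breeder that five rams have detectable shedding and that none was detected in the others, adding that a negative nasal swab does not exclude carriage.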